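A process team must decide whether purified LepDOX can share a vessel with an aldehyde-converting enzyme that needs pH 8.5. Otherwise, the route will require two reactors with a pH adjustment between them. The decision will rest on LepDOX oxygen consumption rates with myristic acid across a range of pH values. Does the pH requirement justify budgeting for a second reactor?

Most workers would begin with a universal buffer, hoping to make pH the only variable. With Davies buffer, that choice would argue for a reactor on false grounds. Purified LepDOX and CalDOX show only weak activity at pH 7 in this mixture, although their activity in suitable individual buffers is nearly maximal from pH 6 to 9. Expressing rates as percentages cannot restore the missing plateau, because the loss differs with pH. Nor is 0.1 M phosphate a sound reference, as it gives much lower rates than acetate or Tris at the same pH.

Base the design on three separate 0.1 M series: acetate at pH 4–6, Tris–HCl at pH 7–9, including 8.5, and glycine–NaOH at pH 9–10. Keep temperature, substrate and detergent constant, verify each reaction's pH and graph each buffer independently. Divide the Tris rate at pH 8.5 by the rate in Tris–HCl at pH 7, the routine assay condition, to obtain the activity retained.

Since pH 8.5 lies on LepDOX's plateau, take the single-vessel design forward in Tris.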